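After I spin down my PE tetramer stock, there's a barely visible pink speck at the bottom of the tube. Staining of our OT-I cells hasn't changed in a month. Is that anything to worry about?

No, that's nothing to worry about. A tiny pink speck is a little aggregated PE conjugate, which commonly forms during storage and is exactly what the spin is meant to remove. With your OT-I staining steady for a month, you're losing too little to matter, so carry on at the same dilution.

Keep spinning before each use, at around 10,000 to 15,000 g for five minutes at 4°C, and pipette from the top of the liquid. Don't try to resuspend the speck, because aggregates stick to cells and produce scattered, very bright events that can look like real positives. It helps to put the tube in the rotor with its hinge facing outwards, so you know where the pellet is even when you can't see it. Store the stock tightly capped in the dark at 4°C, away from the back wall of the fridge, as freezing damages PE.

I'd only look further if the pellet grows noticeably, the liquid turns cloudy or loses its colour, or you see dimmer positives or rising background on negative cells. OT-I cells stain brightly enough to hide a modest loss of activity, so median fluorescence at fixed settings will warn you earlier than percentage positive. If it does drift, a quick titration will show whether slightly more tetramer restores the signal or it's time for a fresh batch.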